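Someone mapping nerve pathways by MRI might suppose that more time after a manganese injection always means more signal. With a minute dose in mouse cortex, however, even remote targets can be brighter at six hours than a day after injection. The likely explanation is rapid delivery, followed by removal once the source runs low.

The general point is that when losses continue and supply stops, an effect has a peak, and observations beyond it underestimate it.

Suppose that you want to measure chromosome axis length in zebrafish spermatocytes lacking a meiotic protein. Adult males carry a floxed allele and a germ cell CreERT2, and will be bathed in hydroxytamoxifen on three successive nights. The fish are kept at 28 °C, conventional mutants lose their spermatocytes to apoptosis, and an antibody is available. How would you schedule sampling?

Match the parts:

- The manganese injection corresponds to the drug baths.
- Brightness corresponds to the share of spermatocytes without the protein.
- Removal corresponds to the death of those cells.
- The exhausted source corresponds to precursors that may arrest.

The prediction is that late samples could consist largely of cells that escaped deletion, making the axes seem unaffected.

In mice, a needed protein can disappear from spermatocytes within days and without division, after which unreplaced deaths drive the negative share back down. Whether fish do likewise needs checking. Their meiosis is faster, so sample separate males daily for about a week, starting at the last bath. Count spermatocytes in sections against treated Cre-negative fish, and score protein loss cell by cell. Measure axes on the first day when most spermatocytes are negative and their numbers are still close to normal.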